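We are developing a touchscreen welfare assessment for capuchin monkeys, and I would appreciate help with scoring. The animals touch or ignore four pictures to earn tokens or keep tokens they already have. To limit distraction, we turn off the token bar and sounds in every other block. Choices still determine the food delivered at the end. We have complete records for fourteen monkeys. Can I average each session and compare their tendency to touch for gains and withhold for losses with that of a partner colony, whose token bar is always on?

That average could make your colony look more biased purely because of the display. Compare the partner colony with your visible-token blocks only, at a similar stage of training.

When outcomes are concealed, plan for a larger measured Pavlovian bias. Responses can drop off chiefly for loss pictures, widening the gap between gains and losses even as the animals get more trials right. Support for this is slim and comes from people, so it needs testing in your monkeys.

Start by tabulating percent correct for each animal, picture and block. Separately for visible and concealed blocks, calculate (touch-to-earn − touch-to-keep) + (ignore-to-keep − ignore-to-earn).

Next, model accuracy with action, valence, display, centered block number and all their interactions, with monkey as a random effect. Set ignore, keep and concealed to +0.5, and the alternatives to −0.5. If action × valence × display is positive, the bias is greater under concealment. Allow that term to vary between monkeys if fourteen animals can support it, and otherwise warn that the interval may be too narrow.

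Then examine order. Estimate the trend across blocks without presuming that experience lowers bias, and set each concealed block against those on either side.

Before drawing conclusions, graph the change for all four pictures, along with total accuracy and touch minus ignore accuracy. Worse touch-to-keep and better ignore-to-keep both raise the score, but only the former is a performance cost. Also run a logistic model on individual trials, because nearly perfect touch-to-earn performance can distort differences in percentages.

Finally, resist reading an increase as poor welfare. The monkeys may experience less control when touches have no visible effect, or they may just touch more cautiously. Fit competing models in which the display alters the general tendency to touch, the Pavlovian weight, or both. A follow-up that varies how much choices control the tokens would help distinguish these accounts.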